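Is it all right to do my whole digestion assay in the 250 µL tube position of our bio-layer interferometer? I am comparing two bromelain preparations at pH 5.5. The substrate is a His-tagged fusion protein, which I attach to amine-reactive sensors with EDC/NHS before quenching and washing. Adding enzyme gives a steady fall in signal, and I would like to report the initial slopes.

Yes, tubes are fine. They cause trouble when a His tag holds the substrate on Ni-NTA near pH 5.5, because intact protein leaches and mimics cleavage. That calls for a final wash and digestion in 4 µL drops. Your EDC/NHS coupling is covalent, so the tag plays no part in holding the substrate. Wash to a steady baseline, add enzyme in the same buffer, and calculate −Δsignal/Δtime over the early linear stretch, less a buffer blank. Compare the preparations at equal loading, where rate is proportional to enzyme concentration.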